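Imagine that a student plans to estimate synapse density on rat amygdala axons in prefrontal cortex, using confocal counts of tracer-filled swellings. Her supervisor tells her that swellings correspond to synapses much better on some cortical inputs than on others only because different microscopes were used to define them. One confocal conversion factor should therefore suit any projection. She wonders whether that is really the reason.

**Is the supervisor's explanation settled?**

No, it is only possible. Results differ across laboratories, and whether method or pathway accounts for the gap is unknown.

**What could go wrong with her counts?**

They could include swellings lacking synapses, whatever size limit she chooses, and omit synapses along the shaft.

**What should she do?**

She should recalculate density as raw density × (synaptic fraction of swellings) / (detected fraction of presynaptic sites) across broad ranges. If her conclusion shifts, she should measure both by matched electron microscopy. If it stays firm, or she cannot, she should report raw density with those bounds.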